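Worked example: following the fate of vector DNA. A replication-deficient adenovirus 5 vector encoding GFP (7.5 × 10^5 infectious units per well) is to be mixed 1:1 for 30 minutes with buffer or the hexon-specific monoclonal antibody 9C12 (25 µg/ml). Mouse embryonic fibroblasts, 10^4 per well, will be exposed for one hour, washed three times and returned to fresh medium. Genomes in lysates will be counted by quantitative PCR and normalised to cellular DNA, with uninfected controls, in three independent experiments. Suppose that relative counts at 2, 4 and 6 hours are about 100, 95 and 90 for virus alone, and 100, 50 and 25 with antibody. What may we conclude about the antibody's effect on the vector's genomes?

We may conclude that 9C12 speeds the loss of cell-associated vector genomes. Between two and six hours, about 75% disappear with antibody, compared with about 10% without it.

With antibody, the count halves from two to four hours and halves again by six, giving a half-life of roughly two hours. With virus alone, it barely moves. By six hours, the fraction remaining is 3.6-fold lower with antibody (90 divided by 25).

One might wonder whether the antibody merely lets less virus attach to the cells. That would lower the starting amount, but each series is expressed relative to its two-hour value, taken after the inoculum was removed and the cells were washed three times. A smaller starting load of equally stable genomes would still give a nearly flat line. Reduced attachment therefore cannot explain a count that keeps halving.

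The measurement is also well suited to following loss. The vector is replication-deficient, so new genome synthesis is not propping up the control. Normalising to cellular DNA corrects for differences in cell recovery, and host DNA can increase only modestly in four hours. That increase might contribute to the slight fall with virus alone, but it is shared by both conditions and is far too small to cause a fourfold drop. The uninfected wells establish the assay's background.

The pattern fits the known route by which antibody-coated adenovirus enters the cytosol and is recognised by TRIM21, leading to destruction of the capsid and exposure of its DNA, although these counts alone do not identify the pathway. The finding is that genomes which otherwise persist over this period are cleared with a half-life of about two hours when the vector is coated with 9C12.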